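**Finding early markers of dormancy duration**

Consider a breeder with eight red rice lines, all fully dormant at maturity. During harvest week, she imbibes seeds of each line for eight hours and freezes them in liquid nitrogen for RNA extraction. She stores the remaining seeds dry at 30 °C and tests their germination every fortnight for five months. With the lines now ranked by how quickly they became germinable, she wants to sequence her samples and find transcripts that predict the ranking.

The usual approach is to apply one RNA Integrity Number (RIN) threshold, commonly 7, to every extract. Its weakness appears when some extracts come from dormant seeds and others from seeds afterripened for months in warm, dry conditions. The latter can score about two units lower, although they germinate fully, and early imbibition does not remove the difference. The threshold may then discard a whole treatment, while statistical adjustment for RIN may remove real biology.

What matters is the history of the seeds that actually supply the RNA. This breeder froze hers during harvest week, when every line was dormant. The seeds that went into warm storage supplied only germination scores. No sequenced sample has been afterripened, so the ordinary procedure is appropriate.

1. Match each tube to its harvest record, and keep the tissue at −80 °C until grinding.
2. Try an extraction method suited to starchy seeds on spare material, and check yield, purity and the electrophoresis trace.
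3. Extract at least three biological replicates per line, spreading fast and slow lines across batches.
4. Apply the facility's normal minimum RIN of 7. When an extract fails, look for thawing, RNase contamination or starch carryover, and prepare it again from reserve tissue.
5. Make all libraries by the same standard method, and balance the lines across sequencing runs.
6. Inspect mapping rates, numbers of expressed genes and replicate clustering. Then relate expression to the time each line needed to lose dormancy, treating the line as the unit of comparison.
7. Test promising markers in additional lines before using them for selection.

She has no need to negotiate a lower threshold or add an incubation to control for storage damage. In this design, a poor RIN should be investigated as an ordinary sample problem.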